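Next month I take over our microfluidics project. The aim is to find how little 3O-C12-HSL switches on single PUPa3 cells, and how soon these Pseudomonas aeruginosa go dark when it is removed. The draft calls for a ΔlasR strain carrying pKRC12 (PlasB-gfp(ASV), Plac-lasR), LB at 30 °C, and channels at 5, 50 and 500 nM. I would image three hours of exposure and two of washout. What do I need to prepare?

Above all, I need a different strain. PUPa3 ΔlasR carrying pKRC12 stays dark even with plenty of signal, although the map suggests the receptor is covered. The cause is unproven. Other labs get complementation from Plac-lasR in some hosts, so outcomes differ, and I'll check our stocks by following fluorescence and OD in ΔlasI and ΔlasR for at least six hours, with signal or solvent.

Three doses could miss the plateau. I need a logarithmic series from about 1 nM to at least 10 µM, followed by closer spacing around the midpoint once the top is demonstrably flat.

The movie is also too short. Fluorescence climbs for about five hours, and low doses start late, so I'll record intensity, fraction ON and growth for six hours or more. Fading takes many hours and depends on the preceding dose. I'll therefore follow both weakly and strongly induced cells in plain LB all the way to baseline.

I'm preparing ΔlasI with its own lasR intact and reserving the microscope overnight.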